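Respiratory syncytial virus preparations are meant to show antibodies the viral F protein in its original shape. Yet a few days in the refrigerator can let most of that protein refold irreversibly, while a test for total F still looks reassuring.

Egg testing is meant to reveal residues of the drug metronidazole. Over weeks of refrigeration, much of the residue disappears by an unknown route, and standards added at extraction cannot expose the loss. In both cases, a supposedly stabilised sample goes on changing.

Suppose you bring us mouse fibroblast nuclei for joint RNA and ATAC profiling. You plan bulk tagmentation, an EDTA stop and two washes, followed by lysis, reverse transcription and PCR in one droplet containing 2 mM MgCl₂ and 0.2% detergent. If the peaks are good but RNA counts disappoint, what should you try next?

Here EDTA and washing get the trust that others give the refrigerator, and the pattern of cuts is what must be preserved. Some Tn5 and free adapters apparently persist, adding cuts and stray amplification in the droplet. More magnesium or longer reverse transcription improves RNA recovery, but lowers the fraction of reads in peaks.

Eggs can be frozen, whereas your droplets must stay warm, so we advise suppressing the leftovers. Move to 4 mM MgCl₂, with 1 µM unamplifiable decoy DNA and 0.5 µM 3′-blocked adapter-complementary oligonucleotide. These are final droplet concentrations, and both additives go in before encapsulation. Expect the higher RNA yield with a peak fraction close to that at 2 mM.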